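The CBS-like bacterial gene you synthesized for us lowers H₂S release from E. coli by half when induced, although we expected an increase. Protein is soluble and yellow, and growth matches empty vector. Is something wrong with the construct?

Probably not. A soluble, yellow protein suggests a folded enzyme with its PLP cofactor bound, and a drop on induction with normal growth suggests that it is active. My best bet is that it consumes sulfide in your cells. These are the explanations I'd consider, likeliest first.

1. It is really a cysteine synthase. CBS and CysK-type enzymes are close relatives and are often misannotated, and cysteine synthases combine sulfide with O-acetylserine. Test whether the plasmid lets a cysK cysM double mutant grow on minimal medium without cysteine. Rescue would strongly support this.
2. It is a CBS that lacks the substrates for making H₂S. That reaction is generally best with cysteine plus homocysteine, and E. coli holds little free homocysteine. Many bacterial versions also prefer O-acetylserine to serine. Try adding about 1 mM each of cysteine and homocysteine to induced cells, with empty vector treated identically.
3. Overexpression is lowering the host's own output, for example by competing for PLP or cysteine. Use less inducer and compare with an unrelated protein or a mutant lacking the PLP-binding lysine. If the inactive mutant also halves H₂S, the effect isn't catalytic.

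The quickest way to separate these is with purified protein or desalted lysate, using an empty-vector preparation as the control. Run both directions at about pH 7.5 with 20 to 50 µM PLP. In one sealed tube, supply 5 mM O-acetylserine and 0.5 mM sulfide and follow sulfide loss or cysteine formation. In another, supply 5 mM each of cysteine and homocysteine and follow H₂S with lead acetate. Include enzyme-free blanks, and make the O-acetylserine fresh because it rearranges at neutral pH and above. Many of these enzymes do both reactions, so compare the rates.

To rule out the construct, sequence the plasmid from your expressing culture and compare it with your order, and send us any mismatch. If it matches, resynthesis won't help, and deleting the gene in its native organism is the better test of its role.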